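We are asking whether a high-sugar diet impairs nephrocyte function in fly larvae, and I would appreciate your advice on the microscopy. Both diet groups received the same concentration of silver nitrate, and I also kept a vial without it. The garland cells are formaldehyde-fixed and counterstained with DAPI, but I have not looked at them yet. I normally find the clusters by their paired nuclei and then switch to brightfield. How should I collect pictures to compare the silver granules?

Change the way you find the cells. Light from the DAPI channel turns yellowish silver inclusions irreversibly brown, so whichever clusters you linger over would seem better loaded. Avoiding that channel altogether could leave the granules too faint to see. You need one controlled dose for all of them.

1. Let the mercury lamp stabilise, and hold the objective, attenuation and fluorescence diaphragm constant.
2. Calibrate on a surplus normal-diet preparation, inspecting it at 0, 5, 10, 20 and 40 cumulative seconds. Choose the first time at which the colour reaches a plateau. Around 10 seconds is plausible, but optics vary.
3. Lock the camera settings on those darkened cells.
4. Locate each new cluster in brightfield, and take any nuclear image first with a short, uniform exposure.
5. Deliver the timed DAPI-channel dose, including to seemingly clear cells, without overlapping fields.
6. Photograph several brightfield planes and merge them.

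Process your silver-free vial likewise, expecting no brown granules. Compare the diets qualitatively, because browner has not been shown to mean proportionally more silver.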